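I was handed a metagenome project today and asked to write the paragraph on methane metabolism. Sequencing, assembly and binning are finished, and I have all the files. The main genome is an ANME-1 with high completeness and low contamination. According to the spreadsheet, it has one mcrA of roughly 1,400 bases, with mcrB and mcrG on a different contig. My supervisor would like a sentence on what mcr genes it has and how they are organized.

My first impulse is to write that assembly split one operon. But that requires the mcrA to reach a contig edge, so I need its coordinates. If DNA continues on both sides, a boundary cannot explain the missing 300 bases. I will then read the neighboring annotations, since some ANME-1 keep a second, shortened mcrA between XerC/XerD-type integrases.

Where would the full copy be? Possibly just past mcrG, cut off so early that it was never called. Neither the spreadsheet nor the protein file would show it, and good quality scores would not exclude it. My main job is therefore to take the raw bases from mcrG onward and run blastx against full-length ANME-1 McrA, or blastn against the gene if very few remain.

If a hit repeats positions in an integrase-flanked short gene, I will check junction reads and describe a probable assembly-interrupted mcrBGA plus a truncated copy. Complementary pieces at contig edges would keep one gene plausible. With nothing long enough to search, I can only say that copy number is unresolved.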